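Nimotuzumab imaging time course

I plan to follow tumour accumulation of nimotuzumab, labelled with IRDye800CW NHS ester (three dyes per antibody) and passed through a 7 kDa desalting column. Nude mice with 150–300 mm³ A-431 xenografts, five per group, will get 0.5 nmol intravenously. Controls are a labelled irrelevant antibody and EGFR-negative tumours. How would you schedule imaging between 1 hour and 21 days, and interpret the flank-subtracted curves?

Let's sketch two clocks: antibody enters tumours over a day or several, while blood background falls over days to weeks. We need dense early sampling and a sparser tail.

Could free dye imitate binding? The column removes most of it, and hydrolysed IRDye800CW is very water-soluble and clears largely within a day. It would need to persist selectively in EGFR-positive tumours given nimotuzumab, which is unlikely, and the irrelevant antibody controls for it. The amide linkage is stable, although dye can remain inside cells after antibody digestion, so late signal partly records earlier uptake.

A-431 tumours also grow quickly, which can dilute signal and bring mice to humane endpoints before day 21. We should record volumes and base our main comparison on the first week.

We would image before injection, at 1, 6, 24, 48, 72 and 96 hours, and on days 7, 10, 14 and 21 where possible, using fixed settings. Early signal will mostly reflect blood and passive leakage, which flank subtraction does not fully remove. We expect the subtracted nimotuzumab curve to peak around days 1–4 and decline slowly, with contrast improving for longer. Its sustained excess over both controls, probably clearest on days 3–7, indicates EGFR-specific retention.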